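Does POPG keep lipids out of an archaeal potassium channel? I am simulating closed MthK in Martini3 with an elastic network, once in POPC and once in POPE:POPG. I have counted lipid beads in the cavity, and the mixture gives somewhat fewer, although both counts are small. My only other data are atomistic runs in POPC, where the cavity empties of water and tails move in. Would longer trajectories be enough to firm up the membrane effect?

Count your cavity water first. Your atomistic pore dries, but a Martini3 pore can stay wet, possibly because the network blocks the necessary rearrangements. Longer runs may just measure that wet state more precisely. Without water, lipid entry can rise sharply and the membrane effect can disappear.

Run each membrane both wet and dry. For the dry version, delete the cavity water and repel only water beads with V = ½k(R − r)² at distances r < R from the cavity centre. In GROMACS, use a spherical flat-bottomed restraint with a negative radius and put every water's reference position at that centre. Tune R and k until only the cavity dries. The sphere is fixed, so restrain the backbone at about 1 kJ/mol/nm² in both versions.

Collect tens of microseconds per condition across independent builds. Count water, headgroups and tails, and report the membrane difference separately for wet and dry pores. Add pure POPE before crediting POPG's charge.

Support for this comes from BK alone, so check both versions against your atomistic counts, at about four heavy atoms per bead.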